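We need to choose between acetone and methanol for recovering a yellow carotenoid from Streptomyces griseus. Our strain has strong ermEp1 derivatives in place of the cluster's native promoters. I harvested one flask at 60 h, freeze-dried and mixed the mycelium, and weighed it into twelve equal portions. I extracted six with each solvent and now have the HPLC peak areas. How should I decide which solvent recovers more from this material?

The usual first move is to compare mean recovery between solvents, and you can go straight ahead. Harvest time becomes a problem when you rank strains with different cluster promoters, since replacements can delay and prolong production. All your portions came from one mixed harvest, so they began with the same pigment content.

Convert peak areas to pigment per gram of dry mycelium, using standards in the matching solvent. Calculate the difference in means with a Welch confidence interval, and choose the higher-yielding solvent if the difference is clear.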